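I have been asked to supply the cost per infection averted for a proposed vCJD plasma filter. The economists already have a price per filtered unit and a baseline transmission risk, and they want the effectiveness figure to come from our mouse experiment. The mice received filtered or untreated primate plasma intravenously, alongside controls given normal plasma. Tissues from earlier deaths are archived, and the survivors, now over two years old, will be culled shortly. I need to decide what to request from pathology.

The natural first move is to count positive brain and spleen blots and hand over the risk ratio. That could make the filter look too good a bargain. Intravenous plasma can leave abnormal prion protein (PrP) detectable only in stained spinal cord, or cause transmissible illness with none detectable anywhere. I would be booking both as infections averted.

My most urgent request is therefore fixed cord from every mouse, including the controls and the healthy survivors, which are now old enough to have silent deposits.

1. Before the cull, I will have limb and tail weakness recorded.
2. We will remove brain with brainstem, spleen and the full cord with dorsal roots. Brain and spleen will be half fixed and half frozen. Cervical, thoracic and lumbar cord will be fixed, with short pieces between them frozen.
3. I will order proteinase K blots on brain and spleen, plus immunohistochemistry on everything fixed, whatever the blots show. SAF-32 should serve once pretreatment is checked on positive and old negative cord.
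4. A blinded reader will grade spongiform change and neuronal vacuolation on haematoxylin and eosin slides, region by region, with cutoffs from our aged controls.
5. I will call any mouse with abnormal PrP infected, noting spinal-only and symptom-free cases separately. Unexplained signs or excess lesions alone make it suspected. A negative call requires all three to be absent, and without cord histology it becomes indeterminate.
6. For suspected cases, I will seek other causes and, if necessary, bioassay. Negative PMCA will not clear them.

I will calculate E = 1 − (filtered attack rate/untreated attack rate), with intervals, for blot-positive, all infected, and infected plus suspected mice. Cost per infection averted is unit price/(baseline risk × E), so halving E doubles it. The economists will get all three versions, with a warning that we do not know whether humans develop these forms.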